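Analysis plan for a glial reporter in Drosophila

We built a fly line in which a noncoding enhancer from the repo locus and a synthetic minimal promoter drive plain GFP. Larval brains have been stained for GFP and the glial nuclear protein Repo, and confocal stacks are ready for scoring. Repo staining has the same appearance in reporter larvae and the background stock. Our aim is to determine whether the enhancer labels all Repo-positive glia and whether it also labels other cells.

Direct co-staining will be the primary measure of fidelity. That measure fails when a construct keeps part of the native coding sequence in frame with GFP and the antibody binds the resulting fusion. This construct contains no Repo coding sequence, and the antibody pattern is unchanged in reporter larvae. The two channels therefore represent separate proteins, and their overlap can be interpreted directly.

We will sample the same anatomical regions in every brain and step through individual optical sections, counting each cell once. Repo and GFP will be scored separately against thresholds fixed beforehand, with weakly stained cells included. A cell will count as double-positive only when its own GFP-positive body contains a Repo-positive nucleus, since glial processes wrap neighboring cells.

For each brain, specificity will be N(GFP+ and Repo+)/N(GFP+), and coverage will be N(GFP+ and Repo+)/N(Repo+). We will present both by region, with their variation between larvae. High values for both will support use as a general glial reporter at this stage. High specificity with low coverage will indicate that the enhancer marks a subset of glia.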